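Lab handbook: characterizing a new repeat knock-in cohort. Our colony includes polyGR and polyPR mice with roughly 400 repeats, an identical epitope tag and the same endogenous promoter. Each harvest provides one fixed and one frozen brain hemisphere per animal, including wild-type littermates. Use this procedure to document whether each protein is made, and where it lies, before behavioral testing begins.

1. **Test denatured lysate first.** Long polyPR can be present yet unstainable, even when polyGR stains well. Homogenize frozen tissue in RIPA with 2% SDS, sonicate, and spin for 20 minutes at 13,000g at room temperature. Run a sensitive sandwich immunoassay for each repeat on the supernatant. Wild type gives the background, and the other line reveals cross-reactivity.

2. **Compare transcripts through common sequence.** Pair an upstream exon-junction primer with a tag primer to exclude the repeat and the wild-type allele. Report 2^(−ΔΔCt) relative to a housekeeping gene and the polyGR line.

3. **Pilot tag and repeat antibodies.** Include polyGR sections and, if available, tissue with known polyPR aggregates to show that the reagents work. Expect both stains to miss knock-in polyPR, since both depend on sufficient accessible epitope. This expectation rests on little evidence, and no remedy is established.

4. **Localize only signal above wild type.** The nuclear pattern of short, overexpressed polyPR cannot be assumed here.

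5. **Let the lysate decide expression.** If it is positive and sections are blank, record "expressed, location unknown" and continue phenotyping. If it is negative, check assay sensitivity and repeat integrity.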